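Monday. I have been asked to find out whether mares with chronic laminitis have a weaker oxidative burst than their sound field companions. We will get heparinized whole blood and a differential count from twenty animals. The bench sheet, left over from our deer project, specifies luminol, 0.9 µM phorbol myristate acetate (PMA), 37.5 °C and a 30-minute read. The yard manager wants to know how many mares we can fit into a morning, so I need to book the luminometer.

I should book at least 90 minutes of recording per batch, with readings every 5 minutes. Deer blood is brightest after roughly 10–15 minutes, which explains the sheet, but with this mixture I expect the mares to peak near 55. Stopping at 30 would understate both height and total output. Worse, if laminitis merely slowed the response, I might call it suppressed.

That changes the morning. Blood should go into the assay within half an hour of collection, so I must stagger the draws to avoid a queue.

How far can I trust 55 minutes? Support for it is thin, and the delay may owe something to assay conditions. I will try three mares first and keep going beyond 90 minutes unless their traces have clearly turned down. Any change in PMA concentration or temperature means checking again.

I will also fix the analysis now: light divided by neutrophil count, compared over the full curve in a mixed model with a random intercept per mare and autoregressive errors. AIC will decide whether age stays in.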